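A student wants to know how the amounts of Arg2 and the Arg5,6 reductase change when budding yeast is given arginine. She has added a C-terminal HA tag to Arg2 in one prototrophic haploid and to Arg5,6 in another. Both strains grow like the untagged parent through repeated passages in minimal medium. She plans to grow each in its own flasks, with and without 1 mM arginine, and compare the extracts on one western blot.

Question 1. Does tagging these two enzymes call for more strain validation before she starts?

No. Trouble can arise when C-terminally tagged Arg2 and Arg5,6 occupy the same cell. There, two individually tolerated tags can produce an arginine requirement, even though cleavage should leave the kinase that binds Arg2 untagged. Her tags are in different haploids, so every cell has one tagged enzyme among native partners. The strains whose growth she has checked are the very strains she will harvest, and she can proceed.

Question 2. How should she carry out the comparison?

She should start at least three independent cultures of each strain in minimal medium and split each between flasks with and without arginine. After several doublings, she should harvest them at the same mid-log density and prepare all extracts identically. She then loads equal total protein, includes an untagged extract to identify nonspecific bands, and probes for HA. A dilution series of extract shows whether the signals lie in the linear range. For each band, she subtracts background and divides by the lane's total protein stain. The response is the normalized signal with arginine divided by the normalized signal without it, reported with the variation among replicates.

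Question 3. How should she interpret a weaker band in the arginine-fed culture?

She can read a reproducible decrease in the usual way, as less of that tagged protein in the presence of arginine. Because Arg5,6 is cleaved, its main HA band should represent the reductase, which is the product she wants to follow. Abundance does not by itself measure enzyme activity, so her conclusion should concern protein levels. Both strains grow well without the supplement, so arginine is simply her experimental treatment, and the unsupplemented cultures provide a sound baseline. Running their extracts on one gel has no bearing on how either pathway worked in the cells.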